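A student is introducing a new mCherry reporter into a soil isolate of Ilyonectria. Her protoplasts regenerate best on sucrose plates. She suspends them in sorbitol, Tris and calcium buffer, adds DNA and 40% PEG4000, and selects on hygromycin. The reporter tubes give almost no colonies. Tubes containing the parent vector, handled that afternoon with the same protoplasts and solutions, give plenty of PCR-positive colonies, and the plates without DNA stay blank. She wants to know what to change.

**1. When should scarce transformants make you suspect the buffer sugar?**

Suspect it when the buffer has never been shown to work for the isolate, especially if it was copied from another fungus or chosen by regeneration. Protoplasts can recover well in a sugar that barely supports transformation. You would then cross mannitol, sorbitol and sucrose with 20%, 40% and 60% PEG and count transformants. Limited evidence favours starting Ilyonectria with mannitol.

**2. Does that explanation fit her plates?**

It does not. The parent vector transformed the same protoplasts readily in the same sorbitol solutions. An unsuitable sugar would have held back both plasmids. The PCR results and blank plates show that the control colonies are real, so the difference lies with the reporter DNA.

**3. What should she do next?**

She should keep her buffer and troubleshoot the plasmid as usual. That means checking its concentration and purity, running a diagnostic digest, and sequencing the resistance cassette. She can then repeat with a fresh preparation beside an equal amount of parent vector.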